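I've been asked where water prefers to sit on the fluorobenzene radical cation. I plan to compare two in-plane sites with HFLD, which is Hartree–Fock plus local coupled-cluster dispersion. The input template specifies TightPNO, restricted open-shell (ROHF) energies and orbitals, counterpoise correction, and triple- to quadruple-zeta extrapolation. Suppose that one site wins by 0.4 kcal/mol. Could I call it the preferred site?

That would be a small margin, and the template makes a single choice on behalf of two separable terms. A restriction that's compulsory for one term tends to look compulsory for the whole calculation. Any error it brings to the other term then goes unexamined, and needn't cancel between the things being compared.

In my case the compulsory part is the restricted determinant for dispersion. Using its energy for the Hartree–Fock interaction is optional, and for aromatic radical cations with water, ROHF leaves typical errors of around half a kcal/mol. That's as large as my supposed gap. Missing spin polarization might be the reason, but there's no established direction of error, so I can't say which site would be flattered. I could name the wrong winner.

I'd withhold the conclusion and use unrestricted Hartree–Fock (UHF) for the reference energy. It's more accurate for this family in HFLD, even though it's the worse choice in MP2. For each site I'll form the counterpoise-corrected UHF interaction energy and add dispersion from quasi-restricted orbitals. Errors of a few tenths will remain, so a gap this narrow would still need DLPNO-CCSD(T) on both structures. I'll also read ⟨S²⟩ for each complex and the cation. Restricted totals come back into consideration only if contamination proves strong, with values above roughly 0.95 as my warning.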